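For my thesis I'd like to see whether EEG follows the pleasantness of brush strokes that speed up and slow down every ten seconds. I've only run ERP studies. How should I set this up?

Set it up as a frequency-tagging study. A ten-second cycle puts the response at 0.1 Hz and its harmonics, so you average long trials much as for an ERP, then measure peaks in the spectrum.

1. Brush about 10 cm of the hairy forearm with a soft brush at roughly 0.3 N. A robot is best, but a trained person following a visual guide will do. Pleasantness usually peaks near 3 cm/s, so sweep from 3 to about 20 cm/s for one pleasantness peak per cycle.

2. Start with 20 trials of 70 seconds per condition, discarding the first ten seconds of each. Keep the starting phase fixed, send a trigger every cycle, and rest about 30 seconds between trials, alternating skin sites. Hide the arm and mask the sound.

3. Collect continuous pleasantness ratings with a slider in the other hand. Include identical blocks without it, since rating can add its own peaks at 0.2 and 0.3 Hz. How much it adds with brushing is uncertain, so compare the blocks at each frequency, including 0.1 Hz.

4. Record 32 channels plus eye channels in a cool room, DC-coupled if possible. High-pass at 0.01 Hz, because a usual ERP setting of 0.1 Hz or above would cut into your signal.

5. Average the 60-second epochs. Brief ERPs repeating each cycle can mimic a slow oscillation, so remove any identically in all conditions, then take the FFT. Score 0.1 Hz alone, subtracting the mean of two bins on each side, over a central cluster chosen in advance. Include a harmonic only if it persists without the slider, and estimate it from those blocks.

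The main catch is that EEG following speed can look like EEG following pleasantness. I'd repeat the same motion with a less pleasant texture and test whether the EEG difference follows the rating difference. A block of rating speed also helps control for using the slider.

Pilot five or six people with and without the slider first, then plan on roughly 25 to 30 for a within-person comparison. If no 0.1 Hz peak appears, don't substitute harmonics. Try the same analysis on alpha and beta amplitude envelopes, or fall back on comparing constant-speed blocks.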